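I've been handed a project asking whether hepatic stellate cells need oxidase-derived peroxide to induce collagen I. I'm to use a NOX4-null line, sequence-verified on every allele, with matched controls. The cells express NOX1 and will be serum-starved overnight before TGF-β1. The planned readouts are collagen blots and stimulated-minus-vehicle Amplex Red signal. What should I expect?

Leftover NOX4 would be most people's concern, but every allele is disrupted.

What bothers me more is subtracting one contributor and watching only the end result. Where another can take up the work, the result holds and the missing contributor gets too little credit. A protein-destroying drug that recruits two enzymes can stay potent with one arm disabled, probably because more of it accumulates in cells and acts through the other.

Here the remaining arm is NOX1. I could see normal collagen induction alongside no peroxide increment, and mistakenly decide that peroxide is unnecessary.

Subtraction would discard the clue. NOX4-null stellate cells can stop responding with extra H₂O₂ while making more constantly, through NOX1. Its expression needn't change, though the shared subunit p22phox rises, possibly driving it. Other groups' results are inconsistent, so I'll test rather than assume.

I'll keep the vehicle values, comparing absolute rates per mg protein across all four conditions, and immunoblot p22phox. If output remains high, I'll transfect NOX1 siRNA and see whether peroxide and collagen fall together. I'll consider oxidase independence only if collagen induction survives demonstrably low output.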